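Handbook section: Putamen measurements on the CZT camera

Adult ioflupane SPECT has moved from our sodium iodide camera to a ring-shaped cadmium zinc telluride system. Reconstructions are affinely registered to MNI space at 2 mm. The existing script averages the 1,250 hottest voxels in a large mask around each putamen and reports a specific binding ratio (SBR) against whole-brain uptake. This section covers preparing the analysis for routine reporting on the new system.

Striatal volume grows only as roughly intracranial volume^0.4. Affine registration rescales the whole head, so small heads emerge with oversized striata, whatever the detector. A fixed count then captures only their hottest core, raising SBR and possibly concealing disease.

1. Compute DET, the absolute determinant of the native-to-template 3×3 matrix, in millimeters. Remove voxel scaling, which would distort this volume factor.
2. Confirm that smaller heads have larger DET, with typical values near 1.4. A reversed matrix would worsen the bias and must be inverted.
3. **Average N = round(1250 × DET^0.6) hottest voxels per side**, because registered striatal volume follows DET^0.6. Masks must comfortably exceed every N.
4. Divide by reference uptake, subtract 1, and classify on the lower side, since loss can be asymmetric.
5. Derive fresh normal limits, because normal SBR drops by about a tenth.
6. Regress normal SBR on DET with both counts. Evidence across cameras is thin, so confirm that the positive trend weakens here. Some will probably remain.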